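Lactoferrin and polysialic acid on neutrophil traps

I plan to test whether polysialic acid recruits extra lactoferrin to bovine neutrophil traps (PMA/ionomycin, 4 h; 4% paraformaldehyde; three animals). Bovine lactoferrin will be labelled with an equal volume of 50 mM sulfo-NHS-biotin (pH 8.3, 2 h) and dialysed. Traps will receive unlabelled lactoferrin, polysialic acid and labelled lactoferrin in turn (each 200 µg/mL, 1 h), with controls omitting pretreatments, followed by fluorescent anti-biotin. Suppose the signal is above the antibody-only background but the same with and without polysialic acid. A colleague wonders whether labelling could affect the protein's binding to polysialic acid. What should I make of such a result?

I'd start with how heavily this protein gets labelled. Equal volumes leave 25 mM sulfo-NHS-biotin. Assuming a lactoferrin stock of roughly 1 to 10 mg/mL, that is a 400- to 4,000-fold molar excess, against about 20-fold for routine labelling. Even allowing for hydrolysis, two hours at pH 8.3 should modify most of the accessible lysines, of which there are about fifty.

Would that matter? Lactoferrin binds polysialic acid largely through its cationic N-terminal region, and each modification turns a positive lysine into a neutral, bulkier amide. The arginines survive, but losing dozens of charges should weaken that patch and make the whole protein net negative. That is ample to impair binding to a polyanion, and dialysis won't reverse it.

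I also wonder whether the signal above background is reassuring. It only shows that some biotinylated protein stays on the fixed traps, which could happen through other contacts or nonspecific sticking. It doesn't show that polysialic acid binding survived.

So I think your colleague is probably right, and I would not take equal signals as evidence against recruitment. This probe would likely give that result whether or not native lactoferrin is recruited. I'd compare native and labelled protein on immobilised polysialic acid, using an anti-lactoferrin antibody confirmed to recognise both. Then I'd repeat the trap experiment with a probe that passes that test, made with roughly a three- to fivefold excess of reagent or labelled through its glycans.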